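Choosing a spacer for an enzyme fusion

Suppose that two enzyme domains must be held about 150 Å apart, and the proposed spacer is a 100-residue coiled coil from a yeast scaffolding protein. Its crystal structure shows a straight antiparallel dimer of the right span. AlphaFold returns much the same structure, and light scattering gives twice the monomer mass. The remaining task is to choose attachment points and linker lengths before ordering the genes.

The usual approach is to read attachment distances from the crystal coordinates, but nothing here has measured the span in solution. Helix packings have similar energies, so crystallisation and prediction can favour the same wrong one. Two chains folded into hairpins weigh exactly as much as two straight chains, yet make a spacer about half as long.

Before designing linkers, collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data on the spacer alone, at a concentration where the dimer dominates. Take its length from the maximum dimension of the distance distribution, P(r). Obtain its cross-sectional radius, Rc, by fitting ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q is the scattering vector magnitude. Use the linear region with qRc below about 1.3.

A length near 150 Å with Rc around 8–9 Å supports designing from the crystal. A length near 75 Å with Rc around 10–14 Å suggests a four-helix bundle of hairpins. In that case, the termini will lie elsewhere, and you should choose another spacer.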